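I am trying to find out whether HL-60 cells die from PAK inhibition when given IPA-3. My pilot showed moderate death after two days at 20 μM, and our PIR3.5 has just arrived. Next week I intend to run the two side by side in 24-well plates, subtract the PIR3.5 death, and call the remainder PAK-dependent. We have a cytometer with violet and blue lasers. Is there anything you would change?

Drop the subtraction. In HL-60, PIR3.5 may kill most cells, far exceeding IPA-3. Evidence for this is limited, so first compare vehicle with both compounds at 5, 10 and 20 μM for 48 hours at one density. If PIR3.5 kills substantially, report it, but infer nothing about how IPA-3 kills. Instead, test whether an unrelated PAK inhibitor and genetic depletion lower phospho-PAK comparably and reproduce the death. Because accumulation varies with density, also read unstained cells after one hour of IPA-3 (405 nm excitation, 450 nm emission). Relative exposure is (treated − untreated mean fluorescence) / cell diameter³.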